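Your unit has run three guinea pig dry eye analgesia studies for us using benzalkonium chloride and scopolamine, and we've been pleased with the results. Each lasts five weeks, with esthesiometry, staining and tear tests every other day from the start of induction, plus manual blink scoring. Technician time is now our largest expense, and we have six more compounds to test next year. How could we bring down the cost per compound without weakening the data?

The biggest saving would come from measuring less often. We'd run esthesiometry, staining and tear tests at baseline, at the end of induction and two or three times during treatment, cutting about eighteen sessions to four or five while keeping welfare checks. Less handling also disturbs the cornea less. Reanalyzing your three studies with only those time points would confirm beforehand that the conclusions hold, and show whether treatment could be shorter.

We'd keep induction at about three weeks, unless your data show stable hypersensitivity sooner. Corneas can be nearly numb around day 10 before turning hypersensitive, so an early start could confound drug effects.

Next, we'd test two or three compounds per study against shared vehicle and positive controls, enlarging the vehicle group slightly. Six compounds would then need only two or three studies.

Automated video blink scoring is worthwhile if it matches our blinded manual counts in a small pilot. We'd keep treatment group sizes, randomization and blinding, and concentrate pain measurements around expected peak drug effect.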